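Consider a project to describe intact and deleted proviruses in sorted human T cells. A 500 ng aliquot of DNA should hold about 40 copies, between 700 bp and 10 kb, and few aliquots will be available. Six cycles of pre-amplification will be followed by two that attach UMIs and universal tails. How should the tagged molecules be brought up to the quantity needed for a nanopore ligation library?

The design depends on predicting how a mixture changes under repeated multiplication. An estimate of the form (faster rate / slower rate)^steps looks rigorous, but it is extremely sensitive to the rates chosen. It also treats every step as alike, and so has no place for the effect of stopping, purifying and starting again.

Suppose that a deleted provirus gains 1.9-fold per cycle and an intact one 1.5-fold. Forty cycles would then favour the deletion about 10,000-fold. A student who trusted this would fractionate the few tagged molecules, losing some, or abandon pooled amplification altogether. Neither gain was measured, however, and for a suitably divided PCR the prediction greatly overstates the takeover.

Four rounds of ten cycles give enough DNA for ligation while retaining bands from 700 bp to 10 kb. This is an empirical finding on limited evidence; renewed reagents and removal of primer artifacts probably explain it. Put all the tagged product into the first round with universal primers and LongAmp Taq, extending for ten minutes at 65°C. Clean with 1.0× beads, elute in 30 µl, and transfer 10 µl into fresh mix, repeating until four rounds are complete. Confirm a broad band pattern, remembering that brightness reflects mass, and resort to fractionation only if long products prove to be missing.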